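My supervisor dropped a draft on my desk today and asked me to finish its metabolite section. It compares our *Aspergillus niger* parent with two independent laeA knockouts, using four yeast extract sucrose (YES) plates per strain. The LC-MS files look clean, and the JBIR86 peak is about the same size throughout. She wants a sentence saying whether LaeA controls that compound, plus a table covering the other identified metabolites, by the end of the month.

First I have to repeat the comparison on Czapek yeast autolysate (CYA) agar. JBIR86, like asperrubrol and atromentin, needs LaeA there but escapes that need on YES. Our steady peak is thus exactly what a hidden requirement would look like, and extra YES replicates could never uncover it.

I can fit this in. I will set up all three strains on both agars together, leave them in the dark for a week at 25 °C, and take three plugs from every plate. These go into ethyl acetate, dichloromethane and methanol, and the dried extracts go into methanol for injection. I will also note culture pH, since the knockouts should acidify poorly and I may need a buffered repeat.

The table gets a knockout-to-parent area ratio for each medium, with "untested" wherever no strain makes the compound. If both knockouts lose JBIR86 only on CYA, I will write that LaeA is required on CYA and dispensable on YES. I should wait for those chromatograms, because this behavior has not been established across lineages.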